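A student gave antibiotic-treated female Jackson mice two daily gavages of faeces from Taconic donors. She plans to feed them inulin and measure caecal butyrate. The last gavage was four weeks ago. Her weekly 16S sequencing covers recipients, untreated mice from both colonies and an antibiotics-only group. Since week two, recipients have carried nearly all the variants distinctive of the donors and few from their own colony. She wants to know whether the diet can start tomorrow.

**1. How do profiles like hers arise?**

Antibiotics deplete the residents, and gavaged bacteria then multiply alongside any survivors. When the transfer succeeds, recipients take about a week to resemble donors. Sequencing shows whose bacteria have filled the gut, which total 16S copies cannot do because load rebounds even without a transfer.

**2. When would gavage be a poor preparation for a diet experiment?**

It falls short when the diet must begin within about three days, while the community is incomplete. Housing each depleted Jackson female with a Taconic female is then preferable, since it gives a donor-like community in about a day. Gavage can also fail outright in one direction between colonies, so an untested direction needs a pilot.

**3. Should she change her plan?**

No. Four weeks have passed, so the slow start is well behind her, and her sequencing shows that this direction worked. Co-housing mainly offers speed, which she does not need. She should collect a pre-diet pellet, start inulin and control diets tomorrow, and continue sampling as usual.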